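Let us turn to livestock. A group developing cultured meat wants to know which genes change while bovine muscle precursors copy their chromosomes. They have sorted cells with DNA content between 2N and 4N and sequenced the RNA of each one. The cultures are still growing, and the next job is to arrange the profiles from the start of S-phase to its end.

I would have them build their own ruler. Seurat's default markers come from human tumors, and two negative scores automatically mean G1. In mouse embryonic stem cells, that can mislabel most of a pure S-phase sample, well beyond the quarter that zero-centered scores suggest. The occasional S and G2/M calls simply mark early and late S. The error in cattle is uncertain, so check it against the sort.

Because progression markers transfer poorly, collect fresh cells, including G1 controls, and sequence DNA and RNA from each. Count DNA reads in 40–80 kb bins, correct against the controls, and call replicated bins with a two-state hidden Markov model. Compute the percentage replicated, omitting X, abnormal chromosomes and blacklisted regions, and keep cells at 10–90%.

Now fit log expression against that percentage with a generalized additive model. Take genes passing a 0.05 false discovery rate with at least 1 TPM in at least 20% of cells. Check that their diffusion map follows replication, then apply them to the original profiles, where PLK1 should rise along the trajectory.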